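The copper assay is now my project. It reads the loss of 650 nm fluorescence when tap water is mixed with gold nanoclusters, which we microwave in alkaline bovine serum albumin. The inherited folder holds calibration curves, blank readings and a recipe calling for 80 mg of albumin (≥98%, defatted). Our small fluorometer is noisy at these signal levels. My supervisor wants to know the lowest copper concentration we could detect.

Add six equivalents of palmitic acid to each fresh batch before calibrating. For my 80 mg, that is 1.85 mg, delivered in ethanol. Simply reusing the old curves would tie our detection limit to a needlessly dim probe, because defatting removes lipids that help the clusters emit. Supplementing should lift quantum yield by around 25%, even after microwaving. If we want no additive, equally pure, non-defatted albumin is the better purchase.

A better detection limit is not guaranteed, so I will remeasure blanks and copper slopes alongside a portion given just ethanol.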